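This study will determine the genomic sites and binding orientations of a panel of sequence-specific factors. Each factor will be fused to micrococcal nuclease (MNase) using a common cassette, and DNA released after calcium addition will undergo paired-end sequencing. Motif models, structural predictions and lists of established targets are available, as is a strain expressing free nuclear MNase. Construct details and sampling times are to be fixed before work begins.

Most people would first shorten the linker to confine cutting. However, going down to 8 residues may leave the pattern unchanged or abolish cleavage, probably where the tagged end is held away from DNA. We will proceed as follows.

1. All fusions will carry about 33 mostly hydrophilic residues between factor and MNase, comprising eight vector-encoded residues, 3×FLAG and a few joining residues.

2. We will seek directionality by tagging the terminus held closest to DNA. Where a tail or another domain intervenes, we will anticipate cuts on both flanks and consider the opposite end.

3. Any shorter linker will be tested beside the long one for that factor. An expressed fusion that fails to cut will be lengthened before we infer absence of binding.

4. Sites and orientation will be called from samples stopped about 30 seconds after calcium addition. Orientation will use motif matches with p < 0.001, because weaker matches can lack asymmetry.

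5. Sites will be aligned by motif strand, and fragment ends averaged per base across 100 bp windows. Counts will be multiplied by genome size divided by mapped fragments, and the identically normalized free-MNase profile subtracted.

6. We will confirm enrichment at established targets over random regions, expecting roughly tenfold to several tens of fold, and then compare flanks. One-sided cleavage will indicate orientation, whereas symmetry will be reported as inconclusive. Cuts inside bipartite motifs may reflect exposed spacers.

7. Poor-motif peaks from an optional 20-minute sample will require independent validation. Their meaning is disputed, and they may be nonspecific cuts in open chromatin near real sites, which free MNase would not exclude. Random sites will receive the same motif search and alignment, after which we will compare DNA shape and the fraction within 250 bp of a strong site.

Support for this design is limited to a few yeast proteins and does not separate linker length from composition. Step 6 will therefore serve as each fusion's acceptance test.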